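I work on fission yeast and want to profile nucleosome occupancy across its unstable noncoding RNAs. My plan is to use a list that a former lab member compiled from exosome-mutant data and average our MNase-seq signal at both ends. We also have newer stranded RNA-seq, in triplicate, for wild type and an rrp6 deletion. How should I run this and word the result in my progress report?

Most people would average the whole list straight away. That can credit the class with a feature belonging to a few entries. In the S288c budding yeast array catalogue, the roughly 20% not recovered by mutant RNA-seq dominate a mild 3′ dip, and the odds are that many of them are not truly unstable transcripts. Whether your list behaves similarly is something to check.

Normalise your RNA-seq, average the triplicates, and compute (mutant + 1)/(wild type + 1) along each strand. Segment out regions elevated about twofold or more, removing structural RNAs, genotype differences and short or faint calls. Confirm an entry when a call overlaps at least 25% of either length. Plot the two groups in 500 bp windows at each end, and compare their coverage and fold change to separate faint expression from absent stabilisation.

If a dip sits mainly in the unconfirmed group, you can safely write, "This feature is concentrated in entries we could not confirm." Writing "these entries are false" would overreach, because calling misses real transcripts. Base the report's class description on confirmed entries and present the others alongside.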